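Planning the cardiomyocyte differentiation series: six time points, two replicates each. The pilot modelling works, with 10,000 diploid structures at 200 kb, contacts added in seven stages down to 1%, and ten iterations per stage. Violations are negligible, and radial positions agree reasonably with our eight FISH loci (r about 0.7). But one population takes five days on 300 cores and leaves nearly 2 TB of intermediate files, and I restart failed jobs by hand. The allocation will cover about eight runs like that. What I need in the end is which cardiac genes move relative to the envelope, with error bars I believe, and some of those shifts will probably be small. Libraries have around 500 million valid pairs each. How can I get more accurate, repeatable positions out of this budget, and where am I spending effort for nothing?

I'd cut to 2,000 structures and model all twelve libraries separately. Population size is your wasted effort: with a radial spread of 0.2 nuclear radii, 2,000 structures give a standard error below 0.005, probably well under your replicate differences. Assuming roughly linear scaling, the series costs 2.4 pilot runs at current settings. First confirm that a fresh small run reproduces the pilot.

Put some of the savings into extra stages taking the trans cutoff to about 0.2%, leaving cis at 1%. Rare trans contacts collectively position chromosomes, so stopping at 1% can bias radial positions even with negligible violations. The best cutoff depends on population size and library noise, so try 1%, 0.5% and 0.2% on one library, checking runtime, FISH agreement and whether positions shift more than between seeds. Then use one cutoff throughout.

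Keep 200 kb, but test three to five iterations in the early stages. Accept that shortcut if each stage converges and positions change no more than between seeds. Use Snakemake or Nextflow for automatic retries, and delete intermediates once the next checkpoint is verified.

Spend about two runs' worth on those tests, repeat seeds and split-read models at two time points, which separate optimisation noise from read sampling. Match depth and check trans fractions across libraries, since variable ligation background can masquerade as movement.

Your error bars must come from biological replicates, because treating structures as replicates makes nearly anything significant. Fit the time course in limma, blocking on differentiation batch, with false discovery control and a minimum shift above your technical noise. A third differentiation, even at just the key time points, will help more than deeper sequencing. Record cardiomyocyte purity and ploidy too, as both can mimic small shifts.

For accuracy, the best new data would be lamin B1 CUT&RUN or pA-DamID at each stage, because Hi-C locates the envelope only indirectly. Use it as a restraint, along with nuclear size and shape measured at each stage, and report the fraction of copies near the envelope as well as mean distance. If new assays are out of reach, at least get the shapes from DAPI stacks.

Eight loci leave that 0.7 very uncertain, and don't test movement. Keep FISH independent, check about ten predicted movers and a few stable controls at the endpoints, and save the remaining allocation for reruns.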